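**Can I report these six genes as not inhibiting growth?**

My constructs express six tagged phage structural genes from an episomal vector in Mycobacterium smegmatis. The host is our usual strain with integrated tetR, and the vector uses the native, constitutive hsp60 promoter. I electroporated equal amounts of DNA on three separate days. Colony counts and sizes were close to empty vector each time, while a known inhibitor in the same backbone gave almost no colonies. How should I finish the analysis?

Rejecting these negatives because the host contains TetR would be a mistake, and would cost you a needless round of transformations.

That worry applies when TetR controls the test gene. Anhydrotetracycline may then relieve repression only partly, leaving too little protein to inhibit growth, and every construct needs testing in a repressor-free host. Your native hsp60 promoter has no tet operators. TetR is not holding it back, so neither adding inducer nor removing the repressor should raise expression. Go ahead with the usual comparison.

1. Calculate colonies per microgram for each transformation, correcting for dilution and the fraction plated. Check that cells given no DNA yield no appreciable background on your selective agar.
2. Divide each value by the empty-vector value from the same day and batch of cells.
3. Report all three ratios for each gene beside those for the known inhibitor. Strong inhibition generally costs orders of magnitude, while severalfold differences can come from DNA quality or electroporation. Judge small differences against your own scatter.
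4. Restreak a few transformants, or spot tenfold dilutions on selective agar, alongside empty vector to document normal growth.
5. Sequence the promoter and insert from those transformants. An inactivated construct can give healthy colonies whatever the original gene did.
6. For any negative that matters to your conclusions, compare the tagged protein with a similarly tagged known inhibitor by Western blot. A constitutive promoter does not guarantee abundant protein, and detecting transcript would not settle it.

If the constructs are intact and growth is normal, report the genes as "non-inhibitory at the expression achieved from the hsp60 promoter." Give the medium and temperature, and flag any protein that was scarce or undetectable. Your present host is suitable for that conclusion.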